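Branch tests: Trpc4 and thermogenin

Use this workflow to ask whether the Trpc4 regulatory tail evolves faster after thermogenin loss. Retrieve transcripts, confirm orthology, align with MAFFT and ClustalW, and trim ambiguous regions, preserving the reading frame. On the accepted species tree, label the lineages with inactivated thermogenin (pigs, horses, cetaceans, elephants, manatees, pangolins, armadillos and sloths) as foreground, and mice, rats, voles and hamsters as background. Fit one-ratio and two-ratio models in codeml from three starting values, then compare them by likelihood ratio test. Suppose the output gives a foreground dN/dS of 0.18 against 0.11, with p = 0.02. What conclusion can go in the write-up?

I'll start with what each step does besides its intended job. Retrieving transcripts also selects isoforms, and Trpc4 has alternative splicing in its tail. The aligners could pair nonhomologous segments and create false amino acid changes, while trimming can remove real ones. A few bad codons could matter in a short region, but two aligners and frame-preserving trimming should catch most in so conserved a gene. The three starting values adequately guard against a poor optimum.

Then I come to the branch labels. They are meant to separate lost from intact thermogenin, but they also separate mostly large, long-lived mammals from small muroid rodents. Those rodents generally have large effective populations, in which selection removes mildly harmful amino acid changes efficiently. Whales, elephants and most of the other foreground lineages have smaller ones, so more such changes become fixed and dN/dS rises across the genome, regardless of thermogenin.

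Could that be large enough? The observed contrast is about 1.6-fold. As rough figures, typical genes give 0.1–0.15 in muroids and 0.15–0.25 in large mammals, so an ordinary gene could easily produce this whole difference. The p value of 0.02 says that two ratios fit better than one, but equal ratios were not the right expectation for these groups. Having several independent losses doesn't help, because all are compared with the same unusual clade.

I would write: "The Trpc4 tail is under purifying selection in both groups, with higher dN/dS in the sampled thermogenin-deficient lineages than in muroid rodents (0.18 versus 0.11, p = 0.02). This contrast is confounded with life history and population size and cannot be attributed to thermogenin loss." To test the link, I would add comparable relatives with intact thermogenin, such as cattle, camels, rhinoceroses and carnivores, and ask whether the Trpc4 shift exceeds that of many control genes under the same labels.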